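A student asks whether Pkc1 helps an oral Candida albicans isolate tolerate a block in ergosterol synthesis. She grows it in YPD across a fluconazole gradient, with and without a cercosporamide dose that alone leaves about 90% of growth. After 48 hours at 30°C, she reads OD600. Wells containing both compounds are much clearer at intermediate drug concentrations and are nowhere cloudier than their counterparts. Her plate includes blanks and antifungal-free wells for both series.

**1. Does she need to repeat the experiment with another inhibitor before interpreting it?**

She does not. Cercosporamide misleads when the partner is terbinafine, where it can conceal Pkc1's contribution and reportedly protects hypersensitive mutants. That pairing calls for staurosporine. Compatibility is specific to each drug, however, and hers is fluconazole, with which cercosporamide works. Her plate also shows no sign of antagonism, so she can keep the more selective compound.

**2. How should she analyze the readings?**

She should proceed as usual, subtracting the blank and dividing each value by the corrected antifungal-free value from the same series. She then finds each MIC80, the lowest fluconazole concentration leaving no more than 20% of control growth. A decrease with cercosporamide indicates sensitization.

**3. What may she conclude if the MIC80 falls?**

She may take the result at face value as support for a role of Pkc1 in fluconazole tolerance. Agreement with staurosporine would add confidence, and genetically impairing Pkc1 in this isolate would be needed to make the attribution firm.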